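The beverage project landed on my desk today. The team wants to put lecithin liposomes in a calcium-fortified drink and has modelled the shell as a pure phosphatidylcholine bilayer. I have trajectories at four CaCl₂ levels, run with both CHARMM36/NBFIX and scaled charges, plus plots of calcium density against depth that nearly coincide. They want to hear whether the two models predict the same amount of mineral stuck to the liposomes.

Depth cannot tell me what is stuck. NBFIX suppresses direct coordination, yet hydrated ions linger among the headgroups, so these plots could conceal much weaker binding. I will count each calcium lying within 0.325 nm of any phosphate or carbonyl oxygen once per frame, average, and divide by the total lipids. That goes on a graph against bulk concentration, 55.5 M times the ion-to-water ratio far from the bilayer. Should the recipe gain phosphatidylserine, I must add its carboxylate oxygens and retest, because the ranking could change.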